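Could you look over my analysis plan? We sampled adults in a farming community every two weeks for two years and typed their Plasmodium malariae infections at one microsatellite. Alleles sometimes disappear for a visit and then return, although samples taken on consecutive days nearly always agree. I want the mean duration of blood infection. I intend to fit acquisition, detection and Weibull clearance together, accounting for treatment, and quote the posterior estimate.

Counting every negative visit as a clearance would make infections look too brief, but your detection term already handles that. A further downward bias arises in vivax, where models split long infections into short ones linked by relapses of the same genotype. Plasmodium malariae has no known dormant liver stage, so your model needs no relapse term and cannot split infections that way. Go ahead with your fit, using the consecutive-day samples for the detection prior. Check convergence and that the Weibull shape is not small, then quote the mean and credible interval normally.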